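A non-reducing immunoblot is meant to show how much of a protein is single and how much is linked into complexes. After oxidation, however, much of the single form can go undetected, probably because a modification obscures the antibody's site. Reducing the proteins after separation brings it back into view.

Antibody staining of cells has a similar weakness. On dying T cells, one antibody barely detects the enzyme ADAM10, although its activity increases. Its binding site is probably held against the membrane. In neither case does weak binding establish low abundance.

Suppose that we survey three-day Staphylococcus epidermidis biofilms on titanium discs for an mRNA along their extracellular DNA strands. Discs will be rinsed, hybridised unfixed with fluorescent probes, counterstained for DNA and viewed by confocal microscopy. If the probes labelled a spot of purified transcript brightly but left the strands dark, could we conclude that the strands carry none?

The control target is free, whereas the real one would be attached to a partner. Attachment can put a recognition site out of reach, so such a control proves only that the probe works. Strand DNA could obstruct the probe as the membrane seems to obstruct the antibody, producing a false report of absence.

In Pseudomonas aeruginosa, extracellular DNA does shield matrix mRNA, and partial digestion with 0.05–0.1 mg/mL DNase I reveals it. For S. epidermidis this needs testing. Unlike reduction of a gel, the treatment can't be pushed to completion, because the strands would disappear.

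1. Treat parallel discs with 0, 0.02, 0.05 and 0.1 mg/mL RNase-free DNase I for 30 minutes at 37°C, in Tris buffer with magnesium and calcium.
2. Digest scrambled-probe controls identically, then rinse and hybridise all discs.
3. Look for a gain confined to the specific probe, which would support shielding.
4. Use the least enzyme that gives clear signal on continuous strands. If none does, report only that no accessible transcript was detected.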